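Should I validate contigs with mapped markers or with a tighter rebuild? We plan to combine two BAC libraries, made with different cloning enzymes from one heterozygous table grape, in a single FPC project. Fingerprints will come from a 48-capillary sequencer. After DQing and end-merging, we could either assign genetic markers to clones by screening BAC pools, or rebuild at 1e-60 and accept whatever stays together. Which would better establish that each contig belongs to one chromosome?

Accepting whatever holds at 1e-60 would pass most of the contigs that join two chromosomes, so use the markers. Combining libraries still leaves you with capillary fingerprints of heterozygous grapevine, where chimeras can form before any end-merging. Their clones share enough bands to satisfy tighter cutoffs, which is all the DQer tries. Reviewing weak merges would miss them too.

Declare a chimera when markers put two or more clones on one chromosome and two or more others on a second. A lone stray clone doesn't qualify, and this test won't reveal misjoins within a chromosome. Save the pre-merge project so you can see when each bad join appeared.

Such chimeras often keep roughly a fifth or more of their clones flagged as questionable (Q), but labs get different results. Before inspecting in Q order, confirm that your contigs at 20% Q or above are clearly more often chimeric than low-Q ones with comparable clone and marker numbers. Otherwise, screen widely.

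When a marker-confirmed chimera won't separate on rebuilding, cut it by hand and verify that each piece maps to one region.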